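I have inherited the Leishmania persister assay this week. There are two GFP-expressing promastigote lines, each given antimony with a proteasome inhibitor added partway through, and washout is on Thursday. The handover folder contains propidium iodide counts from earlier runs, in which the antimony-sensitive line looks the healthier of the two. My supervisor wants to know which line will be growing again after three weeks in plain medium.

Quiescent parasites can stay green and exclude dye even when most will never divide again. A few competent cells, though, can repopulate a nearly empty flask. My healthier-looking line could therefore be the worse at recovering, and I cannot assume that it merely needs time. I will keep independent washed flasks for each line and schedule, plus antimony-only controls, and look weekly for motile, multiplying cells. My answer will be the fraction regrown by day 21, with a binomial interval. I will hold the negatives longer in case they are slow.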